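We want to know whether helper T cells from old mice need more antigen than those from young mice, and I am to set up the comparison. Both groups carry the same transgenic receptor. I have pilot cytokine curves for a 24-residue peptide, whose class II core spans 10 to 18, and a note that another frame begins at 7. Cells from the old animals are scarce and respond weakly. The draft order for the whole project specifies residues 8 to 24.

The age comparison depends on getting full curves from weak responders, so I will change the order to residues 6 to 24. That keeps four native residues before the core. Starting at 8 could cost severalfold in potency and lower the plateau, leaving the old cells with too little signal to fit. Glycine padding would recover only some of that.

I will leave residue 7 and the core unchanged. An overlapping frame does not prove competition, and deleting its anchor may do more harm than good.

Since this default rests on little more than one epitope and allele, I will first use young cells to compare the parent with starts at 6, 7 and 8, plus a version starting at 6 with glycines at 6 and 7. All will share their C-terminus and terminal chemistry. I will fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), accepting a truncation only if EC50 and maximum both survive repeated runs. Then I will titrate that one peptide on both age groups and compare their EC50 values.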